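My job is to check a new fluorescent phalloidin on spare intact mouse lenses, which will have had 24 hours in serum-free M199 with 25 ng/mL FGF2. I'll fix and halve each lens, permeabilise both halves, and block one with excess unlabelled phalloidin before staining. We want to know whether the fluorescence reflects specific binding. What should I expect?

That is a lot of growth factor for tissue that is only being maintained, and an additive that reshapes cells can spoil a baseline. Whole lenses stay near normal at about 1 ng/mL, whereas 25 suppresses basal protrusions and packs the tips more tightly. In a study of fiber shape, this could hide a drug's effect.

For it to mislead me, though, my answer would have to depend on normal shape. These tips may well be compressed, but they still contain actin filaments, and both halves share the same culture history. Only the blocking differs.

I'll use the lenses as they come, stain overnight and image each pair at identical settings. If binding is specific, I expect bright fiber outlines in the unblocked half and much weaker signal in its partner.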